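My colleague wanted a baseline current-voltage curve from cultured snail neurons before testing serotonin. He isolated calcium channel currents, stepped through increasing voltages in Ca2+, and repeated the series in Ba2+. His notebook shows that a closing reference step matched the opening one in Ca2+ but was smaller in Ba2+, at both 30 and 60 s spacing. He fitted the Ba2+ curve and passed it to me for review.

Some calcium channels lose Ba2+ current with every pulse despite long rests, so ascending curves understate their later points. This has been reported in snail neurons, and his reference steps fit the pattern. His fitted midpoint is probably too negative.

He should try stepping to -200 mV for 50 ms immediately before each test pulse. Those settings stop the decline in Trichoplax CaV2 but need checking in his neurons. If repeated fixed steps become constant without added leak, he should rerecord the curve that way. Continued decline suggests another cause.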